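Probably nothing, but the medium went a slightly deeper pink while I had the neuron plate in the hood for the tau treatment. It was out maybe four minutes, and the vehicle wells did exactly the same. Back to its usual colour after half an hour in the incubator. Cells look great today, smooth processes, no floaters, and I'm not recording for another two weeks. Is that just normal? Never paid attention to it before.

Yes, that's normal. The medium is buffered by bicarbonate, which relies on the incubator's CO2 to hold its pH. In room air, CO2 escapes, the pH rises a little and the phenol red turns a deeper pink. It shows within minutes in small wells, and reverses once the plate goes back in, just as you saw.

The vehicle wells changing too tells you it wasn't the tau, and means both groups had the same brief exposure. With only four minutes out and smooth processes today, I wouldn't expect any effect on recordings in two weeks. There's no need to repeat the treatment or give an extra medium change, which would only disturb the neurons and dilute the tau you've just added.

For future treatments, have everything ready before fetching the plate, take one out at a time and keep the lid on between additions. Letting feeding medium equilibrate in the incubator with a loosened cap for half an hour or so also helps. If you ever need much longer outside, say 15 to 20 minutes or more for imaging, use a HEPES-buffered solution or a CO2 stage chamber.

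Colour would only deserve attention if it stayed purple in the incubator, suggesting a CO2 supply problem, or quickly went yellow and cloudy, suggesting contamination. Carry on with your usual feeding schedule.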